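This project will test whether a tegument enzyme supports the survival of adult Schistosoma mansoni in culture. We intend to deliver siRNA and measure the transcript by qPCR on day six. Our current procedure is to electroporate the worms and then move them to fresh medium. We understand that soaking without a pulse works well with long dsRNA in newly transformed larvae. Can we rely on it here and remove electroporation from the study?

In newly transformed larvae given long dsRNA, a pulse followed by washing roughly halves tegument transcripts and has little effect on gut transcripts. Six days at 30 µg/ml, without a pulse, reduces both by more than three quarters. That is grounds for questioning our transfer step. It does not establish that soaking will suffice for adults or for siRNA, and even the larval outcome varies among research groups.

Delivery will therefore be chosen before survival is analysed. Worms from each of at least two batches will be allocated to soaking alone, electroporation with transfer to fresh medium, or electroporation with the siRNA retained. All arms will use our usual amount of siRNA and have matching irrelevant-siRNA controls. Day-six transcript levels will be normalised to a reference gene and divided by the corresponding control value.

We will accept soaking if it leaves no more than a quarter of the transcript and matches or betters both pulsed arms. Otherwise, the survival study will use the method that gives the deepest knockdown while keeping control worms healthy.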